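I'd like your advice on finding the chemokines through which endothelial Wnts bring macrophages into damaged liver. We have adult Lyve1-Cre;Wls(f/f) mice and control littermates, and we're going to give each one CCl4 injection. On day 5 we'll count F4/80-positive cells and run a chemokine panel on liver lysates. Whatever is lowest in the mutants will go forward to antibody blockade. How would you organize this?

I would change the mouse line first. Your mutants develop neither detectable injury nor a perivenous infiltrate after one dose, despite their residual Cyp2e1, so low chemokines could merely reflect an undamaged liver. Use Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates, administering CCl4 before starting tamoxifen. Establish that day 2 ALT/AST values are comparable, because susceptibility varies among zonation mutants and pericentral staining won't predict it. Expect macrophages to arrive in both genotypes on this schedule. Choose blockade targets from any chemokine differences that remain between equally injured groups.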